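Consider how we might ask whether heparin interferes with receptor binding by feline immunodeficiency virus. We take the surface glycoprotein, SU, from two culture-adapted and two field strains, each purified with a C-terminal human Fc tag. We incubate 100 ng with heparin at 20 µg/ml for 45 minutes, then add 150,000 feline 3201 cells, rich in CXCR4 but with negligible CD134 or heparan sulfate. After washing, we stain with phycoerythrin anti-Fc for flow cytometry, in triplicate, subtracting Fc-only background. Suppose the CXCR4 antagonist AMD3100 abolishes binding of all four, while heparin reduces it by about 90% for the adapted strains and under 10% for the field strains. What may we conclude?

We notice first that heparin is still present when the cells are added, so it could in principle act on the cells or on the tag as well as on SU. A highly charged polymer might mask CXCR4, for instance, or interfere with detection of the Fc. Either effect, however, should also reduce the signal from the field strains, which carry the same tag and bind the same cells through the same receptor. Their binding falls by less than 10%, so a general effect of this kind cannot account for a 90% loss with the adapted strains.

We also know which interaction we are measuring. The cells offer negligible heparan sulfate, so heparin is not merely competing with a similar sugar on their surface, and negligible CD134, so the field proteins are not escaping inhibition by holding on to their primary receptor. Abolition of binding by AMD3100 confirms that all four signals depend on CXCR4.

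We may therefore conclude that heparin at 20 µg/ml strongly inhibits CXCR4 binding by SU from these two culture-adapted strains, while leaving binding by the two field strains essentially intact. The simplest explanation is that the adapted proteins bind heparin in a way that obstructs their contact with CXCR4. All four use the same receptor, but they differ sharply in how readily heparin interferes with that interaction.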